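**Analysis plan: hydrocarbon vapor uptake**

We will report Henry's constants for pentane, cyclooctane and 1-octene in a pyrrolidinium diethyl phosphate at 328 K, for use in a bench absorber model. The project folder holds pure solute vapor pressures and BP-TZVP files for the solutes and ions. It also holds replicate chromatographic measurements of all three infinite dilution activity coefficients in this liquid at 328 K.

Had any coefficient required prediction, we would compare COSMO-RS levels by family, since BP-SVP-AM1 tends to be closest for these hydrocarbons, BP-TZVP lower, and BP-TZVPD-FINE much too high. That pattern varies between laboratories and would need checking against measurements.

Here, every coefficient has been measured in the right liquid at the right temperature, so no model bias enters. We will check replicate agreement, average the values, and calculate H = γ∞ × p_sat on the mole fraction basis, assuming ideal vapor. The reported uncertainty will come from the measurements and vapor pressures.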